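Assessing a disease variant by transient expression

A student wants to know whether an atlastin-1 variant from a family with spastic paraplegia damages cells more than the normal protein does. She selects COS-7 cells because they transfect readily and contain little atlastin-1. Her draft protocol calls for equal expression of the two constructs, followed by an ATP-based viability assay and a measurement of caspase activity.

A cell can lack a protein and still possess its activity. COS-7 cells fuse their endoplasmic reticulum membranes using the paralogs atlastin-2 and atlastin-3. Normal atlastin-1 added to this supply could itself become toxic, making a harmful variant seem unremarkable.

The student should measure the paralogs and target those that are abundant. A day before introducing plasmids, she treats cells with either control or paralog siRNA. Each group then receives empty vector, wild type or variant. Depletion must be mild enough to leave vector cells healthy, and harvest blots must confirm both knockdown and equal construct expression.

Each readout is divided by its siRNA-matched vector value. The construct-by-siRNA interaction, tested across independent experiments, shows whether depletion changes the gap between variant and wild type. Toxicity that persists only with the variant supports a toxic gain of function, since simple inactivity should look like vector.

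Such masking has little direct evidence behind it and must be tested for each protein. A positive finding calls for a second siRNA and confirmation at endogenous expression.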